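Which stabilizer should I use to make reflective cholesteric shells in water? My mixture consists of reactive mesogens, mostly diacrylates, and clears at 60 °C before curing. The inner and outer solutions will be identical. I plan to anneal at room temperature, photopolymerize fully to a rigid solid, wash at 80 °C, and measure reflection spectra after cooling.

Osmotic swelling is what people usually ask about, but identical solutions give it no driving force.

The hot wash is more interesting, because it looks like a trip through a phase transition and back, which a stabilizer may not withstand. Liquid shells in 5 wt% of 80–89% hydrolyzed polyvinyl alcohol (PVA) can survive clearing and then burst within seconds on cooling, possibly because returning order expels acetate groups and bares the interface. Such shells need grades of at least 98%, which also largely suppress the anchoring change near clearing.

That failure requires a fluid wall that loses and regains order. Yours will be a densely crosslinked solid before it gets warm, so the 60 °C clearing point will no longer apply.

Use ordinary 87–89% hydrolyzed PVA, at 5 wt% in both solutions, and benefit from its greater surface activity. Then anneal, cure and wash as planned.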